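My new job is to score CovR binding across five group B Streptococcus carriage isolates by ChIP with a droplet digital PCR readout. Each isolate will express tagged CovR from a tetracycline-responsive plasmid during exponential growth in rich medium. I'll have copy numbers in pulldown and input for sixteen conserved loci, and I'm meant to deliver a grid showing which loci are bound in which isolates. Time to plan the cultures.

Droplets will count the recovered DNA precisely, but the pulldown is the same one used for sequencing. In CovR ChIP-seq, a single low induction can make shared sites appear restricted to one strain. I should expect false blanks in my grid too. Weaker phosphorylation is one candidate explanation, alongside lower tagged protein levels and poorer recovery.

I'll split replicate cultures between 50 and 200 ng/ml anhydrotetracycline and include untagged and uninduced controls. Every culture gets a Western for abundance and a Phos-tag gel of cold, unboiled extract, with a heated control. The link between phosphorylation and binding varies from lab to lab, so I need to see it in these isolates.

The panel needs sequence-identical promoter and non-promoter sites, some weak, plus an unbound locus to track background. I'll divide each pulldown-to-input ratio by the unbound locus's ratio and compare loci individually. Adding up positives won't measure activity, and phosphorylation differences could hide sites in any isolate.

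I'll score a locus as bound if it clears a common cutoff at either dose, and enter faint signals as unresolved.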